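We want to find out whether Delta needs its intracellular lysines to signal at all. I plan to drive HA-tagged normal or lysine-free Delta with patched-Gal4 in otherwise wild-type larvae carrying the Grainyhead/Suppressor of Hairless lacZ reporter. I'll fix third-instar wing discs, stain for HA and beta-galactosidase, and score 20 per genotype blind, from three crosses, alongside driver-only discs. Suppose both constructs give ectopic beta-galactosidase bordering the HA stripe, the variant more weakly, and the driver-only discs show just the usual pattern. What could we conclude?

Let's draw the patched stripe, roughly five to ten cells wide, crossing the normal reporter band at the wing margin. Driver-only discs have nothing extra along it, while both constructs switch on the neighbouring cells. That is where we expect a membrane ligand to act, since abundant Delta inhibits Notch in its own cells and activates it next door.

We do still have endogenous Delta and Serrate. Could an inactive variant tie up Notch inside the stripe and free those ligands to signal outward? We should compare the supplies. Gal4 probably gives something like tenfold more ligand than the endogenous level, as a rough estimate, and away from the margin and veins the native supply is modest. That small pool would have to generate a new border of activity while competing with excess inactive ligand for receptors and trafficking machinery. Signalling-dead Delta would more likely suppress Notch activity, so direct signalling is the better explanation. Expressing it in Delta Serrate double-mutant clones would formally settle that point.

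Next we compare timescales. Beta-galactosidase persists for many hours, and the driver runs for days, so a low signalling rate can build up a clear stain, while the response to normal Delta may approach saturation. Lysine-free Delta may also accumulate at the surface and inhibit more strongly in cis. These effects could distort the apparent difference severalfold, but they would not create an ectopic response without Notch activation. They limit our estimate of potency and leave the yes-or-no question intact.

We can conclude that Delta does not absolutely need its intracellular lysines to activate Notch when overexpressed in the wing disc. Given comparable HA staining, the weaker response suggests that the lysines are needed for full activity. We have not shown that the variant suffices at endogenous levels, or that it works independently of Mindbomb1.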